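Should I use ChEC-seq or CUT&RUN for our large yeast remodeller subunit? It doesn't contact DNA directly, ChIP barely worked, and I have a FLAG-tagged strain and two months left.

I'd use ChEC-seq. It has worked well for yeast remodellers, needs no antibody or spheroplasting, and only requires the subunit to bring MNase near DNA. The cost is about two weeks of strain building.

1. In weeks one and two, tag the C terminus with MNase, keeping a flexible linker of about 30 to 40 residues so it can reach out of the complex. The usual 3xFLAG-MNase cassette provides a spacer. Check the junction, protein size and growth, and keep two clones. Get a free nuclear MNase strain with similar expression, since open promoters cut readily regardless of binding.
2. In week three, run a pilot. Harvest 50 ml at an OD600 of 0.5 to 0.7, permeabilise in 0.1% digitonin for five minutes at 30°C, and add calcium to 2 mM. Stop aliquots in EGTA and EDTA at 0, 30 seconds, and 1, 2, 5 and 15 minutes. Choose an early point with light smearing and most DNA still large.
3. In week four, collect three replicates with free MNase and no-calcium controls. Remove large DNA with beads, use a library prep that preserves short fragments, and aim for 5 to 10 million read pairs each.
4. Keep the second month for sequencing, analysis and one repeat. Book the sequencing now, because the queue may be your slowest step.

If a structure shows that your subunit's C terminus is buried or far from DNA, tag the other end or a second subunit specific to that complex in parallel.

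CUT&RUN is the better first choice if someone nearby already runs it in yeast, or if the MNase fusion makes cells sick. Your FLAG strain is ready for it, but you'd need to optimise spheroplasting or nuclei preparation. Use an untagged control and anti-FLAG at about 1:100, adding a rabbit anti-mouse secondary if you pair a mouse antibody with protein A-MNase. Order those reagents now, and switch if ChEC shows no calcium-dependent cutting by the end of week three.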